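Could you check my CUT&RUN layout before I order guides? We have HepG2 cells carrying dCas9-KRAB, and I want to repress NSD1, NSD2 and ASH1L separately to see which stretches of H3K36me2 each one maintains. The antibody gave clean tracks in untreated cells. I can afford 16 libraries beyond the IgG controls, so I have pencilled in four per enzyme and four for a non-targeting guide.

Hold the NSD1 guides. HepG2 has almost no NSD1 mRNA, about 1% of the modestly expressed gene TBP or less. Repressing it will probably give you only noise and off-target changes, and unchanged tracks would look like redundancy.

Look up all three targets in control RNA-seq, ideally from two sources. Divide each gene's value by the protein-coding total, multiply by 1,000,000 and compare with TBP. Anything below about 1 part per million is suspect.

Then test your dCas9-KRAB stock itself by RT-qPCR and western blot, beside cells known to express each enzyme. Include a reaction without reverse transcriptase and read the raw Ct values. Published NSD1 phenotypes in HepG2 remain unexplained and cannot vouch for your cells. If you see a correctly sized band that disappears on knockdown, keep the arm.

Otherwise, provided NSD2 and ASH1L pass, give those four libraries to their combined repression. Before sequencing, verify depletion and blot H3K36me2 against total H3. Confirm key regions with a second guide, and map NSD1 in a line that makes it.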